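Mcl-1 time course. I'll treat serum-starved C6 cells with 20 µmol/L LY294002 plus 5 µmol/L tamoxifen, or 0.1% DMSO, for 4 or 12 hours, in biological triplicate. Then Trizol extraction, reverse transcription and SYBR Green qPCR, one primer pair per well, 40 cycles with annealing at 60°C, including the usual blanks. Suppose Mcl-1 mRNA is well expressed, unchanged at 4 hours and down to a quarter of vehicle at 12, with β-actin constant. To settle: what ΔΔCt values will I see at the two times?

The obvious reading is a ΔΔCt of about 0 at 4 hours and +2 at 12 hours. I define ΔCt as Mcl-1 Ct minus β-actin Ct, and ΔΔCt as treated ΔCt minus the ΔCt of vehicle at the same time. Relative expression is 2^(−ΔΔCt), so a quarter as much transcript takes two extra cycles to reach threshold.

What could undo this is that SYBR Green reports any double-stranded DNA. Primer-dimers or product from genomic DNA could add signal and make the fall look smaller. However, they would have to rival the real product, and a well-expressed transcript is still plentiful after a fourfold drop. Background appearing ten cycles later would amount to roughly a thousandth of the signal, and the blanks would reveal substantial dimer formation or reagent contamination. Imperfect efficiency also changes little, since at 90% efficiency a fourfold drop gives about 2.2 cycles. If the drugs reduce cell number by 12 hours, normalising to the constant β-actin corrects for differences in input.

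The straightforward calculation holds. Allowing a few tenths of a cycle of scatter among triplicates, I should see **ΔΔCt ≈ 0 at 4 hours and ΔΔCt ≈ +2 at 12 hours**, corresponding to relative Mcl-1 levels of 1 and 0.25.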